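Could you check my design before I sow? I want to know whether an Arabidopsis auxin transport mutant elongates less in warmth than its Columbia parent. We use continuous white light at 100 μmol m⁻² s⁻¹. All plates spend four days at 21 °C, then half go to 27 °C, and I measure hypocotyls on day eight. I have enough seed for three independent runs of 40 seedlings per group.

Sow as planned. Constant light this bright masks the response when seedlings are warmed from germination, but yours spend four days cool first. On that schedule, warm wild-type hypocotyls should reach roughly three to four times the cool length, leaving ample room to detect a defect. Your parental controls will confirm this under your lamps. For each run, calculate 100 × (L27 − L21)/L21 from mean lengths, then divide the mutant's increase by Columbia's. Present the lengths as well, since a taller starting baseline reduces the percentage.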